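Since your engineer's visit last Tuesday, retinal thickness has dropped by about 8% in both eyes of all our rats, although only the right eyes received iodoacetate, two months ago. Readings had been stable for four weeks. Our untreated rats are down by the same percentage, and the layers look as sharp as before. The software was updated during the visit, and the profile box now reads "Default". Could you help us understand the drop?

The update most likely replaced your rat profile with the default. An equal percentage drop in untreated animals points to measurement rather than biology.

- The likeliest change is axial scaling, including the refractive index. Restore the rat profile and check it against a pre-visit export.
- Segmentation may instead be using different boundaries, such as excluding the RPE. Restore the old definitions and reprocess.

To distinguish them, compare old and new scans of one untreated eye. Proportional shrinkage across layers suggests scaling, while shifted boundary lines indicate segmentation.

Back up your data before reprocessing, and avoid simply adding 8%. You probably won't need to rescan. If the profile is missing or the difference persists, send us both scans so we can recover the settings and check calibration.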